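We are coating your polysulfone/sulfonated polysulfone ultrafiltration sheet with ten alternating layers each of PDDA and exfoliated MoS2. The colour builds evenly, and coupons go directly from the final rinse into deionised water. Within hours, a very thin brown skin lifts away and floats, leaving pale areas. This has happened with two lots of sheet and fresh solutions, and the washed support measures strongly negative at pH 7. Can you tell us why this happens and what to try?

The most likely cause is that the coating goes into water without ever drying. Your sheet has ample charge, but electrostatic attraction alone may not hold a fresh film, so it lifts as a skin.

After the final rinse, dry the coupons at 60 °C for 10 minutes, then immerse them. This probably draws film and support into closer contact. Do not dry them completely, because the support's pores collapse. Even brief drying can cost roughly 40% of the permeability with PDDA as the MoS2 restacks, so use the mildest drying that works. PDDA-functionalised reduced graphene oxide as the polycation reduces that loss.

To confirm, soak dried and undried coupons overnight, checking flux and PEG rejection before and after. Include a dried bare sheet as a flux control, and a five-bilayer coupon, since thinner films build less stress.

If peeling persists and your PDDA bath contains salt, suspect osmotic swelling. Rinse and store at that salt concentration, stepping down gradually if necessary. With salt-free baths, try storage in 10 mM NaCl. Keep salt out of the MoS2 dispersion, which it can flocculate.

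For stronger anchoring, prime with branched polyethyleneimine at 1 g/L for 30 minutes, rinse, and add one or two polystyrene sulfonate/PDDA bilayers before the first MoS2. Residual preservative can also interfere, so if you washed with water alone, first soak the sheet in 25% isopropanol for 30 minutes and rinse well. Compare primed and unprimed coupons overnight in both deionised water and salt solution.

If all of them peel, deposit a polydopamine primer, or replace PDDA with polyallylamine and crosslink with glutaraldehyde. Both can reduce permeability, so recheck flux.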